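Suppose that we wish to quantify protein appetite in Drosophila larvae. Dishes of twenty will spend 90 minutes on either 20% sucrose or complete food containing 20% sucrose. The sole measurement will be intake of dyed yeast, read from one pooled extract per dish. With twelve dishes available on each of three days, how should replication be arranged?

Before counting replicates, ask whether the treatment imposes more than one need, because repetition cannot separate causes that always occur together. Concentrated sucrose probably dehydrates larvae as well as denying them protein, and their faster crawling subsides on water alone.

To mislead us, however, that second need would have to account for the measured difference. Here both diets carry the same added sugar, and the readout is yeast intake, which stays normal on sweetened complete food and rises on sugar alone. The usual reading, protein appetite, holds.

Assign six dishes at random to each diet daily, staggering the starts to keep exposures equal. Treat each dish as one replicate, giving eighteen per diet, and include day as a block.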